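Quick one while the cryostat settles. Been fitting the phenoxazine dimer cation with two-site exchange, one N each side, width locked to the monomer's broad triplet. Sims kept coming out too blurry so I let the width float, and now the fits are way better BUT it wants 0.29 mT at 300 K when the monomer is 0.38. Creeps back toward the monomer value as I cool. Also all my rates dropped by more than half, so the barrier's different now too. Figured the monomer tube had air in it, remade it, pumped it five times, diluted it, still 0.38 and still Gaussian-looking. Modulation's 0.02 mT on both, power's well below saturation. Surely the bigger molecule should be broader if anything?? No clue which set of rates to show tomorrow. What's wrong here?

Your locked width is the problem. The monomer's Gaussian width is mostly unresolved proton hyperfine, which hopping also averages. Twice as many protons at half the coupling narrows the envelope by up to √2, taking 0.38 to 0.27 mT, close to your 0.29. Cooling undoes the averaging, hence the creep. Locking the width too high probably forced the fit to compensate with faster exchange.

1. Tomorrow, show the floated-width rates, with rates and barrier labelled provisional because width and rate are correlated. Add width against temperature, marking both limits.
2. Then include the main proton couplings in the exchange, ideally from ENDOR. Literature or DFT values should at least reproduce your monomer envelope. At each temperature, refit the monomer's residual width with those protons included, since reusing 0.38 mT would count them twice. Fix that width and fit only the dimer's rate.
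3. If that's too slow, repeat the nitrogen-only fits at 0.27 and 0.38 mT and drop temperatures where the rate is most sensitive.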